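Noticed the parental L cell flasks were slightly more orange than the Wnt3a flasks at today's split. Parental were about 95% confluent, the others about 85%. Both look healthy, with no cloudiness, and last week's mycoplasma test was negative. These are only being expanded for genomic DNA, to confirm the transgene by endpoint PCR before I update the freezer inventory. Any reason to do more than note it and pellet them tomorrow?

No, just note it and pellet them tomorrow. The denser flasks have made a little more acid, which turns phenol red slightly more orange, and that won't affect genomic DNA or an endpoint PCR. The parental cells will be fine even if they reach confluence overnight.

About 1 to 2 million cells per pellet is plenty. Spin at 300 g for 5 minutes, wash once in PBS, remove the liquid and either extract straight away or freeze at -20 or -80 °C. Handle the parental cells first so that your negative control stays clean, and keep a spare pellet of each.

For the PCR, use primers that span the vector and insert or distinguish the cDNA across an intron, since L cells are mouse cells and carry the endogenous Wnt3a gene. Around 50 ng of template is enough, with a water blank and a housekeeping amplicon to show that the parental DNA amplifies.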